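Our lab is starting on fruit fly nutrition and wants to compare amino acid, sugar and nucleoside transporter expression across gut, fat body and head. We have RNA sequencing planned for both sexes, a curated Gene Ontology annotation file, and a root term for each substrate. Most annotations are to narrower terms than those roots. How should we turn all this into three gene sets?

To reach the broad classes, you'll have to carry records upward from narrow ones. Each step upward is an assertion made separately from the record, and if one is false, every item below it acquires a label that its evidence never supported.

In GO those steps are is_a links, and flies use the same ones as every other organism. The 2025-03-16 release wrongly leads from glutamate-gated ion channels (GO:0004970) up to amino acid transporters (GO:0015171). These channels respond to glutamate but pass inorganic ions. Fly receptors annotated there would join your set, and would probably make the head seem richer in transporters than it is. That gives no grounds for assuming that the sugar or nucleoside branches are faulty, though they need the same reading.

Start by writing down the rule that the substrate must cross the membrane. For each root in your release, list the is_a descendants, their definitions and the fly genes directly annotated to them. Test each contributing term against the rule, and trace any failure towards the root to find the bad link. Subtract that term and its descendants, including the GO:0004970 branch if it's there. Match direct annotations to the remainder, keeping genes with independent, valid support. Finally, tabulate each set by family and domain, and investigate any unexpected group before you compare tissues.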